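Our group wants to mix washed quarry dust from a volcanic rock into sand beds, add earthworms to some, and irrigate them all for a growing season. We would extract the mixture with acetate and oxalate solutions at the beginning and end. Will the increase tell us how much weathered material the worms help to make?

Acetate and oxalate dissolve part of the original rock as well as its weathering products, and that part need not stay constant. Sand-sized crushed silicate rock, especially glassy basalt, yields less after well over a year of leaching than it did when fresh, even if it was washed. Subtracting the starting yield then gives negative amounts. Your dust may lose extractability within a season too.

Run a small pilot before paying for extra controls. Extract triplicates of the prepared mixture with reagent blanks, irrigate for a few months, and extract again. Repeat at the season's end. A decrease shows that the baseline moves, whereas an increase does not exclude a loss hidden by new products.

If you see a decrease, first try comparing the worm beds with replicated worm-free beds irrigated equally for the same time, which gives relative effects only. Either way, tabulate initial and final extractable pools side by side, and call their difference a net change in extractability.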